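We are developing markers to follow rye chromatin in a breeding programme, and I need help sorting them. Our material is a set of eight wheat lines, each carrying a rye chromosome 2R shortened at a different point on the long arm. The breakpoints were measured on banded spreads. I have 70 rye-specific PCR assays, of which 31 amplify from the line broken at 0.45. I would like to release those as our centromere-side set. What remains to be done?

Lines like these arise when a chromosome breaks and the broken end is stabilized, after which someone measures the remaining arm. Occasionally a small distal piece is rejoined in the process. The chromosome still looks simply shortened, yet it yields PCR products from far beyond its apparent end. Your 31 positives could therefore include distal markers, and fresh DNA would only reproduce them.

First, confirm the arm for each assay. Use the intact 2R addition, the wheat parent without rye, and the telosomic additions.

Second, run the assays on lines with breaks beyond 0.45. Two independent lines are the minimum, including the one broken nearest beyond your boundary. For a set that others will rely on, use all eight. Adding only a shorter chromosome will not help, because a marker on a rejoined piece would seem to lie between the two breaks.

Third, arrange the results from shortest arm to longest. Each line should contain everything found in the shorter ones. Rearrange the lines until there are as few exceptions as possible, since microscope measurements can misorder neighbouring breaks or make different ones look identical.

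Fourth, make the calls. This is the decisive step: release a marker as proximal only when the 0.45 line and every line with a more distal break amplify it. A marker missing from the 0.45 line is distal if the remaining results are consistent.

Fifth, follow up markers found in the 0.45 line but missing from longer chromosomes. Repeat the reactions for a lone exception. A group with the same pattern indicates a rearrangement, so bin it separately and locate it from the other seven lines.

Finally, compare the placements with a rye assembly or genetic map before anyone uses them as flanking markers. I cannot give you a frequency for hidden fragments in your material, but the completed table will show whether any affect these assays.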